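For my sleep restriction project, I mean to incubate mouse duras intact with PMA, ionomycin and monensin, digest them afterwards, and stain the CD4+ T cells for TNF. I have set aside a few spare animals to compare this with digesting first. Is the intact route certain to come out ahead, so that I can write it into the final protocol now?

Dural immune cells as a whole show substantially better viability when stimulated in the tissue than in suspension. That doesn't guarantee my result, since the order is only the likely cause and CD4+ cells may differ from the total. Intact tissue could also admit less stimulant, or simply shed its dead cells during processing. My spare duras therefore need to be matched, run together, and counted with beads. I'll commit to intact stimulation if I recover more live CD4+ cells with undiminished TNF. A tie permits either, and if suspensions win, I'll digest first.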